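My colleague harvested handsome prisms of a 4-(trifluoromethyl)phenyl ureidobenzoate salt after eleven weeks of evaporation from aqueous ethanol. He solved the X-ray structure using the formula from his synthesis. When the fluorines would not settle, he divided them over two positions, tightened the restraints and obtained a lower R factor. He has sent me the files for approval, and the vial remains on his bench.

I would hold approval, because such salts can exchange CF₃ for COOH by hydrolysis during long, wet crystallisations. Neither handsome prisms nor an R factor lowered by extra parameters excludes that. He should remove the fluorines and examine the difference density. A pair of peaks about 123° apart on a planar carbon points to carboxyl, while a tripod or ring supports CF₃. He should also search the liquor and washed prisms by high-resolution negative electrospray for a 23.998 Da decrease. Precedent is slight, but his split model stands only if fluorine is confirmed.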